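A reporter can hide a cell type that your driver does capture, making a mixed population look cleanly selective. The same cells go missing in animal after animal, so replication only strengthens the false impression. Reading absent label as absent recombination can cost you an entire pathway. Be alert whenever a claim that a driver or induction time spares some cells rests on one reporter that you have never seen label them well.

This happens in the mouse olfactory bulb with Neurog2-CreER and Cdhr1-tTA. The TRE-tdTomato-sypGFP reporter brightly labels accessory bulb neurons and external tufted cells, but labels main bulb mitral cells faintly and barely shows their axons. After tamoxifen at E10.5 or E11.5, it shows almost exclusively accessory projections. With the same drivers and timing, ROSA26-TRE-mGFP shows both accessory and main projections. Bright labeling of one cell type is therefore no assurance that its neighbors can be seen.

The mitral signal is lost in the reporter's expression or detection. One possible explanation is that the transgene is silenced in mitral cells. Another is that modest expression is easier to see with antibody-stained, membrane-bound GFP than with unstained tdTomato.

If you have not seen your reporter label the missing cells well, repeat the tracing with a second reporter, keeping drivers, dose and timing fixed. Choose one that displays those cells, including their axons if you are mapping projections. As a positive control, induce when those cells should be abundantly tagged, which is E12.5 for these mitral cells. One workable way to find that time is to count cell types across induction times with a broad, directly Cre-dependent nuclear reporter such as Tau-mGFP-nLacZ.

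Read the two tracing reporters together, because neither is best for every cell type. The mGFP reporter gives lower counts of accessory and external tufted cells, possibly because bright fibers obscure their cell bodies.

The bias substantially changes the projection map only for early, mitral-containing populations. The two reporters broadly agree after induction at E13.5, show the same two small targets after E15.5, and give the same overall birth order. Whether the problem extends to other drivers, other tissues or directly Cre-dependent reporters is uncertain, so include the positive control there too.

If your reporter clearly displays the cells you want to exclude when they are tagged, you can treat their absence as evidence of selectivity. Otherwise, report only what that reporter detected, and run the second reporter before saying that the driver spares them.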